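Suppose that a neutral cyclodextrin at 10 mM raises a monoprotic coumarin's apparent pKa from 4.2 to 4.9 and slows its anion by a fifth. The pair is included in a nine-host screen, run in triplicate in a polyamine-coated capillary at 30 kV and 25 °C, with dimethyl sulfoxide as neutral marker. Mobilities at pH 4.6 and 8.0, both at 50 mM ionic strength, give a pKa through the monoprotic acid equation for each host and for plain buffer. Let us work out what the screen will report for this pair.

Your calculation uses the mobility at pH 8.0 as that of the fully formed anion, and the ratio of the two mobilities as the fraction ionised at pH 4.6. The first thing to check is therefore whether pH 8.0 is still on the plateau with the host present. Even with a pKa of 4.9, the coumarin is more than 99.9% ionised there, so that assumption holds.

The slowing of the anion could be mistaken for reduced ionisation if you used the plain-buffer plateau for every host. You measure both points with each host, however, so the factor of 0.8 appears in both mobilities and cancels. At a fixed host concentration, the bound fraction of the anion is the same at either pH, while preferential binding of the neutral form is already expressed in the apparent pKa. A common viscosity change cancels too, and the marker accounts for changes in electroosmotic flow.

Unequal heating or wall interactions in the two buffers would not cancel exactly. Still, a 5% error in the mobility ratio would move the pKa by only about 0.08 in plain buffer and 0.03 with the host, and a shared error would move both in the same direction. With ionic strength matched, such effects should be far too small to hide a shift of 0.7, especially as pH 4.6 lies close to both pKa values.

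Taking the free anion's mobility as 1 in magnitude, plain buffer will give about 0.715 at pH 4.6 and 1.00 at pH 8.0, so the pKa is 4.6 + log(0.285/0.715), or 4.2. With the host you will measure about 0.267 and 0.80, giving 4.6 + log(0.533/0.267), or 4.9. Your screen should report the true apparent shift of about +0.7, together with a 20% lower anion mobility, indicating that this host binds the neutral coumarin more strongly than its anion.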